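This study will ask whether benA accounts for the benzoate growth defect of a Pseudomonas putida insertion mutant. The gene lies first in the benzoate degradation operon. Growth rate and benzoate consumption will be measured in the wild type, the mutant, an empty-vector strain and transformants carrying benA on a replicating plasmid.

Immunoblot all four assayed cultures, equally loaded, for downstream Ben proteins before attributing rescue. A single-gene plasmid can restore a silenced downstream protein, even across all independent transformants, and empty vector cannot distinguish the two contributions. This is established only for Clostridium cellulolyticum Cel48F, with one insertion and plasmid, so we will check here. Rescue will be credited to benA if sensitive blots show the relevant proteins remain absent. If any returns, we will require independent evidence, such as normal growth with an equally polar allele retaining BenA function, a previously used control not yet compared with alternatives.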